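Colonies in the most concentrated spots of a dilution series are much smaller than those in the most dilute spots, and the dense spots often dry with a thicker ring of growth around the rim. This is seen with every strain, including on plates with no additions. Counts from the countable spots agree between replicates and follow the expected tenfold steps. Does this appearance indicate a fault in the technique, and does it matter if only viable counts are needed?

No, this is how a normal spot dilution looks, and it doesn't affect your viable counts. Agreement between replicates and clean tenfold steps are good evidence that the mixing and pipetting are sound.

Colonies in dense spots are small because they compete for the same nutrients and accumulate each other's waste, whereas isolated ones have plenty of agar to draw on. The rim arises because liquid flows outwards as a drop dries and carries cells to the edge, just as in a coffee stain. Those cells also sit next to unused medium, so they grow more thickly.

Carry on counting the dilution that gives well separated colonies, usually about 3 to 30 in a 10 µl spot. Divide the count by the volume in millilitres and multiply by the dilution factor, so 15 colonies from 10 µl of a millionfold dilution means 1.5 billion CFU per ml. Reading the plates while the colonies are still small keeps neighbours from merging, and if you ever need more precision, count extra spots or spread 100 µl on a whole plate.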